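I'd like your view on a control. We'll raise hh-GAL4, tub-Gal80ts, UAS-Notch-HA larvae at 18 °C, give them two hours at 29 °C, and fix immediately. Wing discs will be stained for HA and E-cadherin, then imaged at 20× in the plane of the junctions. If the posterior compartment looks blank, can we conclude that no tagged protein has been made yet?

No, because you'd be judging the start of a response with a view suited to its end. Early in release from repression, product can be confined to a few cells, probably those that escape first, and it may not have reached its eventual address. A broad survey of that address can look empty while synthesis is well under way.

Your junctional plane is where Notch forms its honeycomb after about 14 hours of induction. At two hours it lies deeper, and low magnification makes the few positive cells easier still to overlook. You would record too long a delay and discard a useful time point.

Two hours without Gal80ts repression can already yield detectable Notch in single, widely spaced cells, as endoplasmic reticulum puncta around their nuclei. Search the posterior compartment at high magnification, with stacks spanning the entire epithelium. Add Calnexin to identify the puncta, and use anterior cells to set background. If that search is also empty, lengthen the pulse. If you find the cells, you have the starting point for a single-cell chase at 18 °C.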